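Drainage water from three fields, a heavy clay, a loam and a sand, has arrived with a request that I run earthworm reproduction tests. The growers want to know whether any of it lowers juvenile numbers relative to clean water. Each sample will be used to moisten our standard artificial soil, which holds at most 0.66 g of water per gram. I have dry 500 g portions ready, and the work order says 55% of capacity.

The essential step is to give every vessel the same amount of liquid, which is 500 × 0.66 × 0.55 = 181.5 g. That fixes both the moisture and the amount of sample the worms meet.

Do the field textures change this? They would if I were housing worms in those soils. Clay holds water so tightly that an ordinary percentage of capacity can leave worms too dry to breed, and I would then have to match suction across soils. Here only the water has come from the fields. The substrate is artificial soil throughout, for which 40–60% is appropriate, so I'll follow the work order.

I'll blend a little of each sample into its soil portion, fill the vessel, and pour on the remainder without further mixing to avoid compaction. Controls get the same mass of clean water. Two days later I'll check that worm-free spares are within 10% of 0.363 g per gram. Then I'll introduce the adults, replace evaporation with deionized water, and compare the final juvenile counts with the controls.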